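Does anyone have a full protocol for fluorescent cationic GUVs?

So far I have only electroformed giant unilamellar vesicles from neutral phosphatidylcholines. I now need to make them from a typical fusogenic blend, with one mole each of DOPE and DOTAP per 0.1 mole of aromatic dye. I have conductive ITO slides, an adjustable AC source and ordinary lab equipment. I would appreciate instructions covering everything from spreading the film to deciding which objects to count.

The essential change is to swell the film at about 3 °C. You may have learned that any temperature above chain melting will do, but the lipid also has to form layers that can come apart. Equimolar DOPE/DOTAP alone is lamellar from 4 to 60 °C. With your amount of dye, it is lamellar at 4 °C, can become interconnected by 20 °C, and is rich in connections and inverted micellar structures at 37 °C. If you address only the charge, using plasma and a stronger field, expect at best a few multivesicular objects that never sink.

1. Treat your slides with nitrogen plasma.
2. Deposit around 15 µL of a roughly 1 mg/mL lipid solution in chloroform, then vacuum-dry it for 15 minutes.
3. Close the chamber around a 1 mm spacer and add 150 mM sucrose.
4. Bring it to 3 ± 1 °C and keep it there for three hours with the field on.
5. Increase the amplitude beyond your DOPC setting from one cold run to the next. Watch diameters too, as the vesicles may get smaller.
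6. To reduce sticking, cover the viewing glass with 1 mg/mL avidin and rinse after 10 minutes.
7. Move the sample into glucose of equal osmolarity and leave it for 30 minutes at 20 °C.
8. Image at room temperature and count only GUVs that have sunk. Keep those with bright fluid patches or no visible undulations.

If the bottom is empty, first measure how cold the chamber really gets.

This temperature is not a proven optimum, and the connection to phase behavior is an inference. Chain labels disturb the bilayers less than carbocyanine or headgroup labels, and lightly labeled blends may need no cooling. Test a new recipe both chilled and unchilled, keeping the other settings and prior handling the same. High-melting lipids still need warmth.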